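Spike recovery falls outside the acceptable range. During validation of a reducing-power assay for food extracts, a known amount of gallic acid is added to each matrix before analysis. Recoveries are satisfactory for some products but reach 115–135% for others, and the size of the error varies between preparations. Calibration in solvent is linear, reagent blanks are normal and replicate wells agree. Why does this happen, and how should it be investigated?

The likeliest cause is a matrix effect, in which food components change how much signal gallic acid gives by the read time. Solvent calibration and replicate wells cannot reveal this. If the assay is FRAP, suspects include cysteine and glutathione, which barely respond alone but can roughly double gallic acid's signal at twofold molar excess. Investigate in this order:

1. Check spike size first, since it needs no new experiment. If the native signal is five times the spike, a 5% difference between preparations becomes a 25% recovery error. Split one homogeneous extract, spike at 50 to 100% of its native level, and match solvent volumes.
2. Compare standard-addition slopes in good and problem matrices with the solvent slope, using four or five levels. A steeper slope confirms enhancement. Repeat at twofold, fivefold and tenfold dilution, and adopt the lowest dilution that restores recovery.
3. For FRAP, measure thiols with Ellman's reagent. If they track the error, check whether masking them restores recovery, adding about 2.5 moles of mercury(II) acetate per mole of thiol before the reagent. Mercury is highly toxic, needs hazardous-waste disposal and may not correct protein effects.
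4. Follow the colour for 30 minutes and check the final pH. Different kinetics or pH call for a later, fixed reading or better buffering.
5. Run spiked and unspiked sample blanks without the oxidant. Constant colour cancels in recovery calculations, but variable haze does not and should be centrifuged out.

Comparing spikes added before and after extraction is also useful, because excess only in the former suggests that gallic acid is protecting native reductants during preparation.

If enhancement persists, use standard addition or solid-phase cleanup for those products, and validate with at least three independent preparations. Standard addition is unreliable for thiol bias, which changes with the thiol to phenol ratio. Instead, mask the thiols to measure phenolics, or use the copper-based CUPRAC assay for an additive total.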